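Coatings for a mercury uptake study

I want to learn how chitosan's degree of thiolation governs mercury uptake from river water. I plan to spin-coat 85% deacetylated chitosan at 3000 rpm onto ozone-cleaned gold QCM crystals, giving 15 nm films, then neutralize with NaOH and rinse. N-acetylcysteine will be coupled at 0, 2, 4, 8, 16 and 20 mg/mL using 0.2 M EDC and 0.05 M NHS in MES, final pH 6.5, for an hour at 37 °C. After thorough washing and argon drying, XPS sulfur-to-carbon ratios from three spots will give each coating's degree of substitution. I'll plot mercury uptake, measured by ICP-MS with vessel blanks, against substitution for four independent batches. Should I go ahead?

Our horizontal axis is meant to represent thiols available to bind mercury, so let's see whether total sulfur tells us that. XPS sees roughly the top 5–10 nm, so it reports on chitosan provided the 15 nm film is still there. Will it be? At pH 6.5 acid dissolution should be limited, but only adsorption anchors the polymer. We are soaking it in up to 120 mM of a small thiol that can penetrate it and bind gold strongly. The higher doses could displace the coating.

Sulfur on gold would then raise our ratio while polymer carbon disappeared. We would mistake damage for substitution, perhaps in all four batches, and compare mercury uptake across different amounts of chitosan. Looking for gold-bound sulfur alone is insufficient, since a partly thinned film could still hide it.

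Before measuring uptake, I would check ellipsometric thickness and Au 4f after coupling at every dose, against a buffer-only film. We should reject conditions showing thinning or rising gold, and plot only the intact coatings.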